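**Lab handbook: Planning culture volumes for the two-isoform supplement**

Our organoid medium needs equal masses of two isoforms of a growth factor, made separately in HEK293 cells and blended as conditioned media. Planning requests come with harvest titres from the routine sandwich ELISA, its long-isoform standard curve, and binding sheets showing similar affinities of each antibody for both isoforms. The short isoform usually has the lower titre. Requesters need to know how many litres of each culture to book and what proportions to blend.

Book nothing until each titre rests on a standard of the same isoform. If the assay sees only a quarter of one isoform, you will grow and add four times too much.

1. **Purify a little of both isoforms from our usual process, and quantify them by A280.** This gives representative glycosylation and concentrations independent of antibodies. If purification is impossible, compare harvests by stained-gel densitometry.
2. **Run both dilution series on one plate in blank conditioned medium.** The binding sheets do not test detection after capture, which may change a distant epitope.
3. **Fit four-parameter logistic curves and check parallelism.** Nonparallel curves rule out a single correction, but parallel ones can still conceal a constant bias.
4. **Calculate r = apparent concentration on the long-isoform curve / known concentration.** Neither the size nor the direction of a bias can be predicted.
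5. **Read each harvest against its own isoform.** This is the step that protects the plan. Convert old titres as reading / r only if r is steady across dilutions. Share a curve only if r is within tolerance of one.
6. **Recover known additions at about five levels over several days.** This tests accuracy across the working range.
7. **Calculate each volume as required mass / verified titre.** Allow for handling losses, and expand a culture only if its shortfall persists.
8. **Check the blend with isoform-specific assays.** An assay that sees both cannot give their ratio. Lacking a specific antibody, capture both, mask one with unlabelled antibody, wash, and add a labelled detector for both. This requires a blocker that stays on the unwanted isoform, leaves the target quickly and competes with the detector.
9. **Validate any masking.** Some detectors escape blocking, so screen the full capture, antigen, blocker and detector series by biolayer interferometry. Titrate until the unwanted isoform alone reads blank, then confirm recovery at several blend ratios.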